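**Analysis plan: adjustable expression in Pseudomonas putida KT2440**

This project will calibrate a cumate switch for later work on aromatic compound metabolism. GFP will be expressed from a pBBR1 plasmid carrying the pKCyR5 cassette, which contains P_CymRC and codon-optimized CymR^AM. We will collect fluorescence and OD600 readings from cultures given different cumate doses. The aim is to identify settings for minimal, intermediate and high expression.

A cumate response curve depends on the repressor variant as well as the dose. On pBBR1 in E. coli and Burkholderia cenocepacia, the S110G and A171V substitutions in CymR^AM raise uninduced expression and together narrow the titration range. Restoring both residues gives a circuit tighter than either the evolved or the canonical one. That ranking has not been established in Pseudomonas, so we will compare repressors before assigning doses. Calibrating the supplied cassette alone could commit us to avoidable background.

1. **Constructs.** We will make CymR^GV by restoring Ser110 and Ala171, retaining P_CymRC and the codon-optimized gene. The evolved and reverted plasmids will otherwise be identical.

2. **Cultures.** Each strain will be grown in triplicate with ethanol alone and with 2.5, 5, 10, 25, 50, 100, 200 and 400 µM cumate as a starting series. Cumate will be dissolved in ethanol, and solvent volumes will be equal. We will read cultures after 24 hours in LB at this host's usual 30°C.

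3. **Normalization.** Expression will be calculated as (fluorescence − blank fluorescence)/(OD600 − blank OD600), using sterile medium as the blank.

4. **Comparison.** For each circuit, we will report uninduced expression, the highest induced expression and the span of doses giving intermediate levels. Uninduced values will be reported separately, since subtracting them would hide the leak we need to compare.

5. **Faint signals.** Where fluorescence is near background, we will blot for GFP. A blank blot will be recorded as below detection, because functional leak can escape a blot.

6. **Decision.** If CymR^GV is tighter and induces enough, we will adopt it. Otherwise, we will choose the circuit whose dose range suits the project. If both leak excessively, we will try single-copy integration and remeasure the background, or move to another induction system. The three working settings will then be taken from the chosen circuit's curve.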